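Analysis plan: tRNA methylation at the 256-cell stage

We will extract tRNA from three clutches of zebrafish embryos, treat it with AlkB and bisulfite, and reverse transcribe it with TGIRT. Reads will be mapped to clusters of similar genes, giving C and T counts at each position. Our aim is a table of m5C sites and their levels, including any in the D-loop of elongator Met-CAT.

Standard scoring treats C/(C+T) as methylation, which wrongly assumes that every C read came from a cytosine. Met-CAT pools C20 and U20 transcripts, and its retention at position 20 probably reflects modified uridines misread as C. We will therefore list the base each expressed member encodes at every candidate site. Where C and U are mixed, we will try separating members by differences that survive conversion, never the site itself or other C/T differences, and count each group's Cs. Until their source is known, we will report unresolved C retention, with no m5C call or dilution correction.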